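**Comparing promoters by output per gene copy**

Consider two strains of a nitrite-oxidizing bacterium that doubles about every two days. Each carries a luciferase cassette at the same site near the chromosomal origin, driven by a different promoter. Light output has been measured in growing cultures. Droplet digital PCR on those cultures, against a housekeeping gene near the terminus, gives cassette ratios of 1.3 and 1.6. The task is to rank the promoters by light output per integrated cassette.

Establish the denominator first. Partly replicated chromosomes could produce both ratios from single insertions, because slow growers may also replicate slowly. Dividing by these numbers could misrank the promoters.

Duplex the cassette with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. Calculate λ = −ln(negative/total droplets), then λ_cassette/λ_neighbor. In wild type at the same growth stage, measure native site/neighbor for the baseline and neighbor/housekeeping gene for the bias, whose size varies. If both strains match baseline, divide each light output by one.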